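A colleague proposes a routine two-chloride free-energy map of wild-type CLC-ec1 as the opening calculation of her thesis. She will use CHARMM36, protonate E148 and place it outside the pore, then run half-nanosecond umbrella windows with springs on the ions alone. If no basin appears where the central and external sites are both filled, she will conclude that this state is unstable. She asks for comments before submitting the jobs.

In this system, the chloride map depends on the rotamer of F357, probably through the backbone that coordinates the ions. The basin she seeks appears when χ1 is kept near −160°. It does not appear near −70°, or in short free windows like hers, so its absence would not justify her conclusion.

She should budget for two additional maps, one restrained at each angle and each reported as conditional. Her 500 ps windows will serve, at 0.5 Å intervals and 20 kcal/mol/Å², with 50 ps trimmed from the start.

The ions also change which rotamer is preferred. She should therefore calculate the free energy along χ1 for each occupancy, approaching from both rotamers with 10° spacing and 20 kcal/mol/rad² springs. This shows whether her results hang together, although its merits relative to other checks are unknown.

Neither restrained map gives equilibrium stability. For that, her first attempt should bias the angle and the ions together, reach agreement from both starting rotamers, and integrate the angle away. I recommend approving the plan with its conclusion tied to that map.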